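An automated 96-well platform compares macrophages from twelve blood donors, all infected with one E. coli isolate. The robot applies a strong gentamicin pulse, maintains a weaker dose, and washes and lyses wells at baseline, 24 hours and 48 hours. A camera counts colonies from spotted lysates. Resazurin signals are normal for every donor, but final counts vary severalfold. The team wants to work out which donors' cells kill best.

Begin with what changes the intracellular count, L. Bacteria divide at rate g, are killed inside cells at rate k, and leave alive at rate e. With constant rates,

L/L0 = exp[(g − k − e)t].

Gentamicin kills those that leave, so the camera sees the same result whether k or e rises. Resazurin cannot separate them, because a few dying cells can eject bacteria while the well's overall metabolism stays normal.

We therefore need an independent measure of e. Without antibiotic, departing bacteria survive in the medium. If their number is S after a short interval w, then f = S/(S+L) is approximately ew. Small fractions compound: losing 5% every two hours would remove nearly half the population in a day.

This gives the procedure for each donor:

1. Lyse and plate baseline wells after the pulse to obtain L0.
2. Maintain separate wells in low-dose gentamicin for each harvest.
3. Two hours before harvest, wash at least twice and dispense antibiotic-free medium. Plate the final wash to detect carryover.
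4. At harvest, have the robot save all the medium before any washing. Plate it for S, concentrating it if necessary.
5. Lyse and plate that same well for L.

The derivation assumes that bacteria do not multiply outside during w, which is uncertain. Incubate macrophage-free supernatant and plate timed samples, or watch for division microscopically in the assay medium. Optical density can miss the first divisions. Shorten w if growth appears, confirm that S remains detectable, and repeat the check for any new isolate.

Order donors by retention, L/L0, and display f and total recovery, (S+L)/L0, beside it. Low retention supports killing only when f is also low. Adding S does not restore earlier losses, and e may vary, so sample several intervals before estimating cumulative release. Evidence from other cells is limited and may not transfer to these donors. Live imaging can show whether S reflects ejection or detached infected cells.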